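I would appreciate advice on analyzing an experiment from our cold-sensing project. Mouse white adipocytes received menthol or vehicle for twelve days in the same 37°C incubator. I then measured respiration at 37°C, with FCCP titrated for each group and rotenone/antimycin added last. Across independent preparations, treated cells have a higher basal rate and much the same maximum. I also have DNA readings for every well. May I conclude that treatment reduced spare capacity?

Calculate spare capacity from the wells you already have, and compare the groups directly. Similar maxima can mislead when adipocytes have spent days at a cooler temperature, such as 31°C, and are then warmed to 37°C for measurement, because that can obscure added capacity. Both of your groups lived at 37°C and were measured there. Menthol does not change their temperature, so you have no need for a cooler run.

For each well, take the rate remaining after rotenone/antimycin away from the starting rate and from the highest FCCP rate. Express the resulting basal and maximal values per unit of DNA, then subtract basal from maximal. Average the wells within each preparation, and compare menthol with vehicle using preparations as paired replicates.

Give confidence intervals for all three differences, so readers can see how large a change in maximum remains plausible. If the interval for spare capacity supports a decrease, your interpretation stands. Treatment raised basal respiration and reduced reserve, with no detectable change in the maximum.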